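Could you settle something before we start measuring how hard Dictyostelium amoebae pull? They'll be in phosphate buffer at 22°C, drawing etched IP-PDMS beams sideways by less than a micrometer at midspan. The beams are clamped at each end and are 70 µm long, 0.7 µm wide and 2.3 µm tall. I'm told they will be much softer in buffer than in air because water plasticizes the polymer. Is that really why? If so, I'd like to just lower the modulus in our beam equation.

That explanation is possible, but the cause is unsettled. Immersion might instead relax tension left by printing shrinkage, or surface forces might inflate readings in air.

You can plan around the behavior itself. Such beams measure about sixfold softer in liquid, yet remain roughly eightfold stiffer than the bending equation predicts from the dry modulus of about 6 MPa. Lowering the modulus would take you further from the right answer, so measure the stiffness directly.

1. Print spare beams along the substrate edge and etch them with the rest. Stand the substrate at 90° in an atomic force microscope so the probe loads them as the amoebae will.
2. Add your buffer at 22°C and calibrate a tipless cantilever with a stiffness k_c near 0.005 N/m.
3. Record force against piezo travel slowly, up to 1.2–2 nN, on rigid substrate and at the beam's center.
4. Take S as the first slope divided by the second. With cantilever tilt θ, calculate k = k_c/[(S − 1)cos²θ].

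Multiply each amoeba's midspan deflection by this k to get its force.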